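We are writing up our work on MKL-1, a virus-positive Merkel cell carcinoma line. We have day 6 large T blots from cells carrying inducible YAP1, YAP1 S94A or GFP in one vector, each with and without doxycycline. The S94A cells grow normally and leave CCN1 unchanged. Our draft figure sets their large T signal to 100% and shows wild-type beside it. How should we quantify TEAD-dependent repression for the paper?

Use GFP as the reference and plot both YAP1 constructs against it. S94A can increase large T even when growth and CCN1 look normal, so setting it to 100% risks overstating repression.

For each replicate, divide the loading-corrected induced signal by its uninduced partner, then divide by the corresponding GFP ratio. Run two-sided tests on the log2 values. A wild-type decrease, often about half, with an unchanged or raised mutant supports TEAD dependence. Evidence for the rise comes mainly from one cell line, so report the size you find.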